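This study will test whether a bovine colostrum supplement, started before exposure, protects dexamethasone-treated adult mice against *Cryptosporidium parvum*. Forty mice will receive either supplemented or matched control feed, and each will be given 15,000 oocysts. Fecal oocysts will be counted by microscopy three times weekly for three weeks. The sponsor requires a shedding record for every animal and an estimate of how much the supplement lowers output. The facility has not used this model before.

Keep the mice four to a cage throughout, and obtain individual records by marking each animal and placing it in a clean beaker for about ten minutes. Private cages would simplify the statistics, but could reduce the proportion shedding from over nine tenths to under six tenths and lower output severalfold to tens of times. Colostrum would then have little to prevent.

Ten cages from one shipment will be randomized, five to each diet. Beforehand, a pilot housed in fours will supply the shedding frequency and variance, since evidence on the size of the housing effect is limited. The sample size for independent animals will be multiplied by 1 + 3ρ, where ρ is the within-cage correlation. We will try values of 0.1, 0.3 and 0.5 and add cages if needed.

Each mouse's outcome will be log(mean count + 1), with nonshedders retained. The model will include diet and a random cage effect. We will interpret protection only after confirming that controls shed as planned and checking a subset of samples, including negatives, by quantitative PCR. All deaths and separations will be reported.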